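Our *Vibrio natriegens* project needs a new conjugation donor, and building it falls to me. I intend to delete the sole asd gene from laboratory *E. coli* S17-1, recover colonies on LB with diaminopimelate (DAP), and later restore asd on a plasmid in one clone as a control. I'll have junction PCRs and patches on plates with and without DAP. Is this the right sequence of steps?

The cell losing asd is *E. coli*, and *V. natriegens* is only its future mating partner. If I were removing the last asd from the Vibrio, I'd compare fed and complemented strains, because that deletion yields no mutants despite DAP, at least on the limited evidence from one background.

Laboratory *E. coli* asd mutants grow on added DAP, so my intermediate is a routine one. I'll delete on DAP plates, confirm the junctions and DAP dependence, and complement the control clone afterwards.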